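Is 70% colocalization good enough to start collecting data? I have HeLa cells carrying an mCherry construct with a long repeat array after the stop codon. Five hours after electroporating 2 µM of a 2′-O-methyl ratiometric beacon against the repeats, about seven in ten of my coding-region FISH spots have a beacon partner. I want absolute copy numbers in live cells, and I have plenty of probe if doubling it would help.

You should probably go down in dose. Even two FISH probe sets on one transcript agree only about 70-75% of the time, so you are likely at the ceiling already. Confirm that with two-color FISH.

What your overlap cannot tell you is whether the copy number is natural. Such beacons can boost target RNA and protein, and FISH will faithfully confirm the boosted count. Some lines respond by the next day at concentrations like yours, while others do not respond at all. Few have been characterized, so check your HeLa cells.

Prepare a series from 0.05 to 5 µM, plus an electroporation with buffer alone. Repeat your five-hour comparison, calling spots in each channel independently in 3D and reporting matches over FISH spots as well as matches over beacon spots. In sister wells, do RT-qPCR and mCherry flow cytometry at your counting time and at 24 hours.

Use the least probe that keeps overlap on its plateau while both expression readouts match buffer alone. Expect something like 0.4-0.8 µM, and take live counts 0.5-5 hours after the pulse.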